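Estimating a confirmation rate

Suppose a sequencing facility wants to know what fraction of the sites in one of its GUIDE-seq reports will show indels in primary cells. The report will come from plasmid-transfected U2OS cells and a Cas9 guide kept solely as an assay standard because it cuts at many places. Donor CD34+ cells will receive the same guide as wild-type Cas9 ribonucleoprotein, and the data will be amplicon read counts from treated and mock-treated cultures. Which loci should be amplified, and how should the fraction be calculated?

The usual approach is to amplify the GUIDE-seq hits and nothing else. Its flaw is that it says nothing about sites the assay missed. That matters when the result is meant to show that a therapeutic guide is specific, since every cell-line hit can be at background in CD34+ cells while sites found only by a homology search carry indels. Such a claim requires sequencing both kinds of site in the cells to be treated.

Here, however, the quantity wanted is the fraction of reported sites that confirm. A locus absent from the report enters neither the numerator nor the denominator, however heavily it is edited and whatever caused it to be missed. The reported hits are therefore exactly the right panel.

1. List every off-target site in the report and design an amplicon for each. Include the weak hits, because choosing only the strongest would bias the fraction.
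2. Add the intended target as a check on delivery, but leave it out of the count.
3. Edit replicate CD34+ cultures, and mock-treat cells from the same donor in parallel.
4. Harvest the cultures together, extract genomic DNA and deep-sequence every amplicon. Repeat or redesign any that fail, so that missing data are not scored as negatives.
5. For each site and sample, divide the reads with an indel at the expected cut position by all reads covering that position.
6. Score a site as confirmed if its treated value reproducibly exceeds its own mock value. Background differs between amplicons, so each needs a separate comparison.
7. Divide the number of confirmed sites by the number of reported off-target sites. Give this as the confirmation rate for this guide in CD34+ cells, together with the nuclease and the detection limit.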